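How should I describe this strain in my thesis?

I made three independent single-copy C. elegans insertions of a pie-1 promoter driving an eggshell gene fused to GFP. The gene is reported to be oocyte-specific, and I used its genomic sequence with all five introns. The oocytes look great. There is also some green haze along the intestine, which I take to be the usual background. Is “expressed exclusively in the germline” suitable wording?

Best answer: Green intestinal signal can arise from autofluorescent gut granules, from real fusion protein, or from both. Your promoter does not rule out real protein, because native introns can contain enhancers. GATA factors drive intestinal transcription, and intronic sites for them are a plausible, though unproven, cause of gut expression from germline constructs.

Hold off on “exclusively” until you have measured the haze. Image whole animals from all three lines and age-matched untagged worms identically, including a long exposure. Subtract the untagged intestinal mean and judge the remainder against the spread among controls. If it stands out, is specific to the GFP channel and recurs across lines, report probable intestinal signal.

To trace its source, look for transgene RNA in the gut and scan both intron strands for GATA sites. Matches are common by chance, so test them by comparing mutated sites or synthetic introns at the same locus.

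Keep your wording about the transgene. Showing that the native gene is expressed in the intestine would require examining its endogenous product.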